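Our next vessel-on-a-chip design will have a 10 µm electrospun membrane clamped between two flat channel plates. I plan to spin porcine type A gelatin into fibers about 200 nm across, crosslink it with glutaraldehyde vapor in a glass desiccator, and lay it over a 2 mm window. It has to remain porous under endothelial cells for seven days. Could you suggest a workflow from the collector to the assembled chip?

The natural first move is to peel off the gelatin and put it in the desiccator alone. However, the moist vapor can swell the fibers until they run together, and a loose 10 µm sheet can be hard to position over a window.

Gelatin laid on a far thicker mat of polyvinylpyrrolidone (PVP) fibers comes through one to two hours of room-temperature vapor with its fiber shape and diameter unchanged. The PVP slumps into a brittle film that can serve as a temporary carrier. Whether it also shields the gelatin from water, only restrains it, or adds nothing to its survival is uncertain, so include simpler options in your first run.

1. For the carrier, you can spin 1.3 MDa PVP, 10% w/v in ethanol, at 5 mL/h and 10 kV to about 175 µm, at 30 °C and 20% relative humidity.
2. Add the gelatin from 12% w/v in 90% acetic acid, at 0.6 mL/h and about 15 kV. Collect bare and foil-backed samples that same session.
3. Treat the three kinds in separate, identical closed vessels in a hood, for 90 minutes over 25% glutaraldehyde at room temperature. Do not shorten this to an hour, which will not give backed gelatin a week in saline.
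4. Clamp the membrane dry and flat, with gelatin facing the cell channel. Any sharp bend risks cracking the carrier.
5. Flood both channels to dissolve the PVP, flush them and check the seal.
6. Quench the aldehyde. Four hours in 2 M glycine is one option, followed by two saline washes and a soak in medium.
7. Compare fiber diameter and pore area by scanning electron microscopy after spinning, crosslinking and washing.

Keep vessel size, mat area and backing thickness fixed between batches. Build with bare gelatin if it stays open and clamps intact, and otherwise build with the PVP carrier.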